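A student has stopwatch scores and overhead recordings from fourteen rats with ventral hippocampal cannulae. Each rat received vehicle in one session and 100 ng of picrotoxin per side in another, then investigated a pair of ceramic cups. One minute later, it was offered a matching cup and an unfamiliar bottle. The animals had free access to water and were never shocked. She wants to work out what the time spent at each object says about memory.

Exploration at test depends on what a rat sampled, what it retained and its present condition. With novel time N and familiar time F, the index D = (N − F)/(N + F) cancels proportional changes in both times. It cannot cancel weak encoding or a disturbed brain state.

A treatment difference in D therefore points to memory only when sampling and condition are comparable. Ventral picrotoxin threatens both. At the nominally subconvulsive 150 ng, and even at 100 ng, most unstressed rats may show seizure-related signs, and sampling can fall. Laboratories disagree on this, so she must inspect her recordings.

She should count wet dog shakes, facial twitches, wild running, clonus and postural loss, then compare sample times between treatments. After applying preset exclusions for convulsions or under 5 seconds of exploration in either phase, she should plot each rat's change in D against its signs and change in sampling. While either confound remains, she can claim only impaired novelty preference.

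Nor does the brief delay remove the hippocampus from the reasoning. Dorsal inactivation can impair one-minute recognition, so dependence needs testing with counterbalanced muscimol infusions.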